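Is a sample the same tomorrow as it is today? Some purified proteins gather into droplets once their solubility tag is cut off. Arginine can dissolve young droplets, but day-old ones resist, probably because their molecules have continued rearranging. In general, preparing a material doesn't stop it changing, and its age at processing can decide which fraction it ends up in.

Exercise.

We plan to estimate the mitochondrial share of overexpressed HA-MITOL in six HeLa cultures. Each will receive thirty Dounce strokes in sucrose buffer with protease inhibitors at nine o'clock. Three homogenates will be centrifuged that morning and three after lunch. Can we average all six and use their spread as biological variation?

Solution. These replicates differ in age at separation, as the droplets did at rescue. Here the changeable property is membrane attachment: a substantial share of tagged MITOL can enter the cytosolic fraction despite its four transmembrane segments. The mean would understate the mitochondrial share and, if release grows with standing, the spread would partly reflect the timetable.

Only the pattern is shared. MITOL is probably extracted by an enzyme, p97, so the additive must be different, and even the morning samples may be affected.

Stagger the lysis so that every homogenate is spun promptly, and include the p97 inhibitor NMS-873 at 10 µM in the cold buffer. After removing nuclei, collect pellets at 3,000 × g and 100,000 × g. Run vehicle controls, since the inhibitor's benefit hasn't been separated from that of the spins. Before averaging, check that both pellets and the final supernatant add up to the input.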